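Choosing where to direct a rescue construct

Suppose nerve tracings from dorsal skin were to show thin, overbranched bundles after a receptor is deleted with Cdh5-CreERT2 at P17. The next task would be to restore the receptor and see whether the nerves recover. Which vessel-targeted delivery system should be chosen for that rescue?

Vessels may be the wrong destination. The driver also deletes in the perineurial sheaths of dorsal skin nerves, so the tracings implicate only "Cdh5-expressing cells", and a vascular rescue could miss the responsible ones. Sort labeled cells and determine whether perineurial, Schwann or mural cells express and lose the receptor. If none does, proceed with endothelial delivery. Otherwise, separate the candidates using an endothelial driver shown to spare them and a sheath driver such as Krt19-CreERT, then aim the construct at whichever population's deletion reproduces the defect.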